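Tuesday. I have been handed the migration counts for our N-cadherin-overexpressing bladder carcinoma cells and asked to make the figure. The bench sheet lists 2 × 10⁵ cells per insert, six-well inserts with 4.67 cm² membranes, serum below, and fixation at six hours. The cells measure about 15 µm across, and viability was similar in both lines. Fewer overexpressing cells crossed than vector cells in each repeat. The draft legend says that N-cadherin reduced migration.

A cadherin together with that cell number makes me stop for a moment. When a stickier line sits on a crowded membrane for a long time, its cells can bind together and stay on top, so a low count may reflect adhesion more than movement. Were these membranes crowded?

They were six-well inserts. Each cell has a footprint of about 177 µm², so 2 × 10⁵ cells occupy about 0.35 cm². Dividing by 4.67 cm² gives less than 8% coverage. The same number would fill a 24-well insert, but here the cells had plenty of room, and they were fixed after only six hours. The conditions that cause the problem are absent, and I have no reason to request another seeding density.

I will analyze the counts as usual. I will average the technical replicates, calculate the overexpresser-to-vector ratio within each independent repeat, and plot those ratios with a confidence interval. The legend can keep its statement that N-cadherin reduced transwell migration in this line. I will add the membrane area, cell number and incubation time.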